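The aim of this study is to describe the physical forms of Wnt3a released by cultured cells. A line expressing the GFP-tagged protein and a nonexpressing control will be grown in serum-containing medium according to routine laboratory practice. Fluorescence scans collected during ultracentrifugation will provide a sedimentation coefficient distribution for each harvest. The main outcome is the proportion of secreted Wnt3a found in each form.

Establish whether the serum was heat-inactivated, and condition parallel media with unheated, heated, and afamin-supplemented heated serum from one lot. Merely including serum does not ensure carrier binding, because treatment at 56 °C compromises Wnt3a–afamin complex formation.

Report each region's area over the total. Heating should diminish the 7 S share and leave high-molecular-weight forms dominant, to an extent that must be measured for each lot. Treat approximately half as their normal share with afamin intact. Do not score them as inactive, since they appear to retain signaling activity and dissociate with Wnt-binding proteins.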